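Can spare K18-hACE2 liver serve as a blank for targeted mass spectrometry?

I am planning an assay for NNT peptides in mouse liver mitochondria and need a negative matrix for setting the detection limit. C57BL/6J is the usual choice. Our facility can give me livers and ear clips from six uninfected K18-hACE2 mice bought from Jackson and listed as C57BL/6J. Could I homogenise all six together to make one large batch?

Keep the livers separate until you have genotyped the donors. Jackson-derived K18-hACE2 mice can carry the portion of Nnt that is deleted in C57BL/6J, and a whole cohort can express it. The strain listing therefore cannot tell you that the protein is absent, whichever instrument you use.

A single carrier could put real NNT peptides into your pooled blank. You might then mistake them for interference or carryover and set the detection limit too high. Comparing the six livers with one another will not protect you, because all six could be carriers. The frequency of the intact allele in purchased mice has not been established.

Extract DNA from each ear clip and run a PCR that identifies both the intact and deleted alleles, with a known control for each. You need both results, since a heterozygote also gives the deletion product.

Pool only the livers from confirmed deletion homozygotes. If there are none, make your blank from verified C57BL/6J mice instead.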